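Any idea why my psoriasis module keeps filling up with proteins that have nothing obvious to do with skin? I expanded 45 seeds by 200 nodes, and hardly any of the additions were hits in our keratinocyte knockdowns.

My best bet is that the expansion is drifting into hubs, since 200 additions is a lot for 45 seeds. Compare the additions' degrees with the background, then rerun with 100 degree-matched random seed sets. Proteins that keep returning are generic, so drop them or use a degree-aware method such as DIAMOnD.

The additions could also be real immune biology. Much of psoriasis risk acts through IL-23 and IL-17 signalling between immune cells and skin, which unstimulated keratinocyte knockdowns would miss. Check expression in lesional single-cell data, and retest the keratinocyte-expressed candidates with IL-17A plus TNF.

For the next run, restrict the network to genes expressed in lesional skin, including immune cells, and stop when recovery of held-out seeds levels off.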